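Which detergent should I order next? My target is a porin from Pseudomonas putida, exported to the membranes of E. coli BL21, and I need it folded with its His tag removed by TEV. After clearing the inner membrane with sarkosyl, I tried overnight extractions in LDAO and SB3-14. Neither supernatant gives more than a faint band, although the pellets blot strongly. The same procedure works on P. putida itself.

Change the starting material first. Sarkosyl can make a porin expressed in E. coli resist a detergent that would otherwise dissolve it, whatever happens in the native host. Put untreated total membranes straight into 1% SB3-14 or 5% Elugent overnight at 4 °C, alongside pretreated controls, since this effect is not known to be general. Centrifuge for an hour at 100,000 × g and blot matched shares of each wash, extract and pellet. Scale up a condition that both releases the porin and permits cleavage, remembering that TEV can fail in SB3-14.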